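A label brings its own bulk and charge, and these can change what its carrier interacts with. In leaves, two binding partners can be located by giving each a fragment of a fluorescent protein. When one partner is very small, exchanging the fragments can leave one organelle glowing and another dark, possibly because a targeting signal is covered.

In enzyme assays, ubiquitin bearing six histidines may be transferred readily to one protein but poorly to another that accepts plain ubiquitin well. Repulsion between charges is a possible reason. Each assay appears to work while understating what the molecules can do.

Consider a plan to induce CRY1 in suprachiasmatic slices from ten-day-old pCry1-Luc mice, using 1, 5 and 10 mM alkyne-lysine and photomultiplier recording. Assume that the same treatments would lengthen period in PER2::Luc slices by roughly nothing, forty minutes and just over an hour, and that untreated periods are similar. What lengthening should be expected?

The reference values come from animals in which a participant in the response is labelled. PER2 carries luciferase, as the leaf protein carries its fragment and ubiquitin its histidines, and the contact at risk is with CRY1. A normal baseline, like the surviving glow, cannot vouch for that contact. Interference remains untested, and other line differences may contribute, but borrowing these values would underpredict the response and wrongly dismiss 1 mM.

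Slices carrying pCry1-Luc, with native PER2, are more sensitive to added CRY1. As an empirical starting estimate, add 0.7–1 h throughout. Expect nearly an hour at 1 mM, about an hour and a half at 5 mM, and around two hours at 10 mM. Keep all three doses, and refine the estimates by piloting both lines with one virus batch. Prepare about 25% more slices at 10 mM, where stronger damping can leave some without a measurable period.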